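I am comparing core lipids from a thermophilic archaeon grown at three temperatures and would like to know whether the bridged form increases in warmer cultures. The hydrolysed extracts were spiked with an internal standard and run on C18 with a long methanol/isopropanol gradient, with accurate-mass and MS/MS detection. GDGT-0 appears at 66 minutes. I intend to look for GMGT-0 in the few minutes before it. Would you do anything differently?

The natural first move is to search a little ahead of the unbridged lipid, and for your cultures it is the right one. That reasoning causes trouble when it is extended to branched tetraethers. On similar C18 gradients, brGMGT-1a is expected as a pair of peaks less than a minute behind brGDGT-1a, so an early window can miss it. Your archaeal target is isoprenoid, however, and isoprenoid GMGTs do elute a few minutes before their unbridged counterparts.

Extract protonated GDGT-0 at m/z 1302.323 and GMGT-0 at m/z 1300.307, using about 3 ppm. Begin at roughly 60 to 66 minutes, widening the view if your gradient calls for it. GDGT-1 shares the formula of GMGT-0, so make the routine check of the fragment spectra, in which the bridged compound should resist losing an entire chain.

Integrate the confirmed signal, using the same adducts throughout, and normalise to the internal standard and the biomass extracted. You can then compare those values across your three growth temperatures as planned.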